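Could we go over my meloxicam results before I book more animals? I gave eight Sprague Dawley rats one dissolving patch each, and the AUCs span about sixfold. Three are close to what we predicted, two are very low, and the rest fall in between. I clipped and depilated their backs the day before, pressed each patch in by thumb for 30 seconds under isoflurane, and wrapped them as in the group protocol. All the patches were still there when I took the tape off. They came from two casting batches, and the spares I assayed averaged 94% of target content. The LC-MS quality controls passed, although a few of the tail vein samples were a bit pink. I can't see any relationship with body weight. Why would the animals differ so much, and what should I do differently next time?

The likeliest cause is variable insertion, so the rats received different doses. Thumb pressure varies, loose back skin gives way under the needles, and a patch can stay in place without ever having penetrated. Use a spring applicator or force gauge, with the skin drawn taut over a firm support.

Next comes incomplete dissolution, because patches can lift slightly once the rats wake. A foam pad under the wrap keeps them seated. Third is a batch difference, since a 94% average says nothing about uniformity or needle strength. Plot AUC by batch and application order, assay ten patches individually, and compare insertion in Parafilm or excised skin. Keep patches desiccated until use.

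Mild haemolysis is unlikely to explain sixfold, though a haemolysed QC would settle it. If you used both sexes, check that first, because females clear meloxicam much more slowly. Similar terminal half-lives with different Cmax values point to delivery, whereas half-lives that track AUC point to clearance.

Before booking, rehearse on cadavers until about 90% of needles insert consistently. In the study, photograph each removed patch and assay it along with a skin swab to estimate delivered dose. If you kept the old patches, look now, as intact needles from the two low rats would largely answer this. Should the spread persist, add a subcutaneous arm to measure variability in disposition.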